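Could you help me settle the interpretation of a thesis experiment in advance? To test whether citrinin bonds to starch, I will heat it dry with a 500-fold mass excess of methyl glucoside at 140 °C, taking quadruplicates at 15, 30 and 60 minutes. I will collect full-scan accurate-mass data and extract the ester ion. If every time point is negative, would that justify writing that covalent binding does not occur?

All twelve vials depend on one assumption, that an easier compound reacts as the real one does. When observations share an untested premise, their agreement cannot test it, because an unsuitable model can be negative every time. Your time course would describe the glucoside thoroughly, yet lead you to deny a reaction that does show up with starch.

Although methyl glucoside has served for other mycotoxins, it consumes citrinin and leaves next to nothing identifiable as a conjugate. I can't give you a mechanism, as none is established. A negative with it cannot exclude binding.

Keep your time points, but use 100 mg soluble starch, 100 µL water and 200 µL of 1 mg/mL citrinin per vial, evaporated overnight. After heating, cut the starch into fragments small enough for LC-MS with 100 µL heat-stable α-amylase in 2 mL water, for half an hour at 95 °C. Run each ingredient alone as well.

Even then, extracting only the intact ester could leave you empty-handed. Subtract CO₂ as well as water, and look for several isomers at m/z 369.154, plus the disaccharide product at 531.207, within 5 ppm. Before interpreting any negative, confirm that you can see 369.154 and its further dehydrated partner, 351.144, from 20 µg citrinin heated dry with 200 µg glucose at 160 °C for 10 minutes.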